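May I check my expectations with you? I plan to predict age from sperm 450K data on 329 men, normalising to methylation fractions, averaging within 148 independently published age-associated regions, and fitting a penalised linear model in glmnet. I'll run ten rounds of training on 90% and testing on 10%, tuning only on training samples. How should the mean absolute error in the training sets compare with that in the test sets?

The first thing I would ask is whether the clock approach transfers to sperm. Familiar methylation clocks were built on somatic tissues and rely on their selected sites changing steadily with age. Sperm has a very different methylome, so borrowed somatic coefficients perform poorly. You are fitting your own coefficients, though, and provided the published regions were identified in sperm, you have the property the method needs. Their independent selection also keeps test information out of feature choice.

Averaging could discard useful signal from individual CpGs. To matter much, neighbouring sites would have to change in opposing directions, or a few informative probes would have to be swamped by the rest. In regions selected for age association, neighbours generally move together, and averaging reduces probe noise. Any loss would also affect both training and test errors, without opening a gap between them.

Overfitting is the other consideration. Each round fits 148 predictors to about 296 men, which would give considerable optimism without a penalty. Shrinkage and correlation among regions should reduce the effective number of parameters to perhaps several dozen, leaving a modest gap.

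I would expect training error to be slightly lower on average, with test error roughly 10–25% higher. As a rough illustration, that could be 2.0 years in training against 2.3 in testing, although the absolute values depend on your cohort. With only about 33 men per test set, test error will fluctuate more and may occasionally fall below training error. Your plan is sound, and the average test error is the figure to report.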